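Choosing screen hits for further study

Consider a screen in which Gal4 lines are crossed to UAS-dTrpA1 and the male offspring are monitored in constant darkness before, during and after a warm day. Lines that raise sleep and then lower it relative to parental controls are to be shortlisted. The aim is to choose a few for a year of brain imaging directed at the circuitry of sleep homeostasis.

Before shortlisting, retest each hit with and without tsh-Gal80, which suppresses ventral nerve cord expression, and verify suppression with GFP. In at least one line, this preserves induced sleep but abolishes the subsequent drop. The two phases therefore depend on different cells, which parental controls cannot show.

Compare baseline-corrected effects separately for activation and recovery, judging recovery only where induction remains comparable. A weakened drop implicates Gal80-sensitive cells and should earn no credit as brain homeostasis. Give the imaging time to lines that retain both phases, as candidates for a homeostatic role.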